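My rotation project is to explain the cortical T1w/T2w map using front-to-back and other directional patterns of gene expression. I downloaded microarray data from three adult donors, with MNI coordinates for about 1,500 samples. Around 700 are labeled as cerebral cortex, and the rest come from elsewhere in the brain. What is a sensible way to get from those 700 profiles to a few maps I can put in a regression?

Use all 1,500. The 700 are relatively alike, and the other structures help pin down expression axes that cross cortex, which can improve your T1w/T2w fit. Correct for donor without removing differences between structures, run partial least squares of expression against standardized (|x|, y, z), and cross-validate the component count. Only afterward should you extract the cortical scores, interpolate and parcel them, and enter them together in your regression. The evidence for this gain is still slim, so also fit the 700 alone and bootstrap the difference in R².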